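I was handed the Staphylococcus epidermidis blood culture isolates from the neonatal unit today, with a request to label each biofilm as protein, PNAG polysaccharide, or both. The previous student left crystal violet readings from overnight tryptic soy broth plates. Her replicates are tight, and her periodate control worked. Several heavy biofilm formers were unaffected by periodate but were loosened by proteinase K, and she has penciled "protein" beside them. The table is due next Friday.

I should run dispersin B before accepting any of those labels. It cuts PNAG directly, whereas periodate can leave a PNAG-dependent film standing, probably because the oxidized backbone stays connected. Her control tells me the bottle was good, but it cannot tell me how these isolates respond. Nor does the protease settle things, since a film can need both materials.

I'll regrow and wash the biofilms, then give them 20 µg/ml dispersin B for 30 minutes at 30°C, repeating her two treatments in parallel with matched buffers. After staining and subtracting blanks, I'll compare 100 × (1 − treated/control) with replicate spread and known PNAG-dependent and PNAG-independent strains.

If both enzymes work, I'll write "both". If only the protease works and an anti-PNAG blot is negative, her label stands. She could be right throughout, as some labs see no periodate resistance. Blot-positive films that survive periodate but leave with dispersin B would show that we do.

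If I can't get enzyme or antibody by Friday, those rows will read "protein contributes; PNAG undetermined, possibly mixed".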